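Dear colleague,

A test proved on one form of its target can be blind to another, and it reports that blindness as absence.

Geneticists see this with gene traps, which splice a gene's message onto a fluorescent reporter. Splicing sometimes jumps to a hidden site, removing the sequence where the primers were meant to bind. The cells glow, yet the search finds nothing. Primers inside the reporter should avoid the problem.

Oceanographers see it when counting Richelia, a symbiont of diatoms, by its orange fluorescence. In some blooms it is red instead and blends with the host's chloroplasts on the filter. Visible orange symbionts in other hosts make the false zero convincing. With that in mind, consider your proposal.

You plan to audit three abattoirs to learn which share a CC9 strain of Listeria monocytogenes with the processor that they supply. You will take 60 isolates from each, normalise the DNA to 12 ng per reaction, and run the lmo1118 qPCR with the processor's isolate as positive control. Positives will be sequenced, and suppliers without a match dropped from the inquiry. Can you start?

Your primers, too, need a sequence that the target can do without. Within one CC9 clone, lmo1118 can be present in one isolate and absent from its nearest relative, probably because neighbouring insertion sequences delete it. Your control, like those orange symbionts, proves only that the familiar form is detectable. You could clear an abattoir that harbours the strain.

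Unlike the geneticists, you can't just shift the primers along, since the whole gene may be gone. Before starting, amend the plan so that exclusion requires a clear positive for another clonal complex. List each abattoir's known complexes, or use those common in meat production. Set Ct cutoffs on known isolates at your 12 ng, and test the CC9 negatives, commonest complex first. Treat intermediate signals as unassigned. Confirm the species of all unassigned isolates, sequence them alongside the positives, and include a few excluded ones to verify your calls. Report a supplier as unresolved while any of its candidates remains unsequenced.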